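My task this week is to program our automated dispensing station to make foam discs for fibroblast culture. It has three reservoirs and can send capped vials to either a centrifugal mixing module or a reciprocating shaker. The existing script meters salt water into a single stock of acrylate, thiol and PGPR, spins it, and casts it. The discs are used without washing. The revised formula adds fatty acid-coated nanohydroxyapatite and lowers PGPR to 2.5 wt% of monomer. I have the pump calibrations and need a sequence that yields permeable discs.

The easiest edit would be to tip the mineral into the existing stock. That would expose the particles to PGPR before they reach any droplet, which can ruin emulsion stability, probably through changed wetting. Appending a PGPR command after the water loop is also tempting, but at this dose the discs could cure with unbroken pore walls. I need to interrupt the loop before its final pass. The working theory is that particles occupy the early interface and surfactant gets the newly made one.

That calls for all three reservoirs and this sequence.

1. I verify that the monomer blend is roughly 6–7 cP and the sieved mineral roughly 50 nm. For a myristic acid coating I want 17–38 µmol/m², calculated as the thermogravimetric fraction lost over 200–600 °C, divided by both molar mass and specific surface area.
2. I fill reservoir A with fresh, surfactant-free resin containing initiator and 8.5 wt% mineral, predispersed at 2,500 rpm for 2.5 minutes.
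3. Reservoir B gets PGPR and thiol at 1:1 by mass, with that thiol deducted from A.
4. Reservoir C gets 1% w/v calcium chloride to suppress Ostwald ripening. Three doses will supply about 68% of each vial's contents by volume.
5. The station dispenses A, then twice delivers a dose of C and shakes slowly in 25-second bursts until it is taken up. I am rerouting this to the shaker because the centrifugal module's success with surfactant emulsions may not carry over to particles.
6. It dispenses B, delivers the last dose of C, shakes until uniform, and casts the discs for curing.

The mechanism is unproven, and not every lab sees the same benefit. I will make B's position a script variable and run it first, intermediate and last at a fixed dose. Before locking the script, I want electron micrographs showing windows, alizarin red confirming surface mineral, and healthy fibroblasts on unwashed discs.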